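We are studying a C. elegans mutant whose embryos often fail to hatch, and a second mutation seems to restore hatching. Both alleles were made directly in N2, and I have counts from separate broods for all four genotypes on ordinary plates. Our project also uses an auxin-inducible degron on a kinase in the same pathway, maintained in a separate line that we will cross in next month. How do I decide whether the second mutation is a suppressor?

Use the standard comparison. Calculate the hatched fraction per brood, then take the double mutant's average minus the original mutant's, treating broods as replicates. A convincingly positive difference supports suppression.

Extra controls become necessary when the scored animals carry a degron, since the tag alone can reduce protein levels and change a mutant's phenotype without any auxin. Your degron is still in another line, and these worms have the native kinase. You can therefore assign the rescue to the second mutation using the counts you already have.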